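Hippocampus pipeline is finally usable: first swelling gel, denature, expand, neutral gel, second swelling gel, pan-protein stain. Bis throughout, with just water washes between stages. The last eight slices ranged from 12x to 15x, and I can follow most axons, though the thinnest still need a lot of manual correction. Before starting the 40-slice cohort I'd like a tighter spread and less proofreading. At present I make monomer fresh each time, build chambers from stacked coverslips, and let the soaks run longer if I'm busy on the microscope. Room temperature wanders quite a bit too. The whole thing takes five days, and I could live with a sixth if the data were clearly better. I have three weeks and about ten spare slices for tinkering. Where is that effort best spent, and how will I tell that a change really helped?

Spend most of it on consistent gelation, which is the likeliest source of the spread.

- Week one: freeze single-use monomer aliquots without initiators, rejecting yellow or cloudy acrylate. Use fixed spacers, sealed humid chambers and a 37 °C incubator. Time monomer soaks and denaturation, letting only water washes run long.
- Week two: try quenching leftover vinyl groups, which survive washing and can tie the networks together, possibly distorting thin axons. After each of the first two gels, incubate in 0.2% each of APS and TEMED in monomer-free water for 2.5 hours at 37 °C. Wash for 30 minutes at 37 °C and 30 at room temperature. The gain is uncertain, so halve six slices, keeping one half untreated.
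- Week three: repeat with the remaining four.

Compare expansion using tissue landmarks, and count corrections per millimetre of thin axon, blinded, in matched regions. Accept a sixth day only if most pairs improve in both runs. If thin axons are simply faint, increase the stain instead.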